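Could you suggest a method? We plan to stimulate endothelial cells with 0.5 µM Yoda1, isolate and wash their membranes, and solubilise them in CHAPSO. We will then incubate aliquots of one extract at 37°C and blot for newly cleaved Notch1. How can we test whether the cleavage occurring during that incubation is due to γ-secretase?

The natural test is to see what an inhibitor removes. Such tests overcredit an enzyme if the drug also suppresses an earlier event that supplies the response. In living endothelial cells, 10 µM DAPT can lower Yoda1-evoked calcium entry by about 30%. A modest downstream loss there could be wrongly assigned to γ-secretase, so one measures calcium and corroborates with the ADAM10 inhibitor GI254023X.

For that to happen, however, the drug must be present while calcium is entering cells. Your aliquots share one completed stimulation, and a detergent extract has no intact plasma membrane for calcium to cross.

Use DAPT in the ordinary way. Add 10 µM or matched DMSO to aliquots on ice, keep a time-zero sample, and warm the rest together. Subtract the starting band intensity, and read the DAPT-sensitive increase as γ-secretase activity.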